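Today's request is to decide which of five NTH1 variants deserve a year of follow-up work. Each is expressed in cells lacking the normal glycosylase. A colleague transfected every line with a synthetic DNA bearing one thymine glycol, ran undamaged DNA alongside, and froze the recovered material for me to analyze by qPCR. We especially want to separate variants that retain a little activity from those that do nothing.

I must end the test primer one nucleotide beyond the thymine glycol, with an A opposite the lesion as its second-to-last base, and extend it with non-proofreading Taq. That should hold unrepaired DNA back five to six cycles, for a background near 2%.

The shortlist depends on that floor. With a primer ending well before the site, read-through gives several percent false repair, so weak and dead variants could blur together. With a proofreading enzyme, even a dead variant could appear to repair about half the substrate.

Before thawing anything, I will verify that the complementary strand cannot amplify and compare −1 through +2 endings on pure stocks, because the best ending is only known for one sequence context. Mixtures with small undamaged proportions will show what I can resolve.

Each test Ct gets normalized to a lesion-free stretch of the same molecule and then to the undamaged control. Given efficient doubling, f = 2^(−ΔΔCt), and I will rank on (f − b)/(1 − b), taking b from untreated damaged stock. Passage can shift results by several cycles, so I want passage-matched repeats before recommending anything. Even then, the ranking will not describe repair in chromatin.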